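In twin-screw extrusion at 10% drug loading, carbamazepine dihydrate kneaded intensively into already molten polymer becomes amorphous in about a minute with the drug zones at 60 °C. Anhydrous form III fed the same way leaves trace crystals even at 140 °C. Practical experience is that this advantage disappears when drug and polymer are fed together, so the usual preblend trial could make you discard a useful hydrate.

Dehydration possibly disorders the drug briefly, letting a ready melt take it up before it recrystallizes. Alternatively, the hydrate may give finer, faster-dissolving particles, in which case milled anhydrous drug might also work.

For carbamazepine in 70:30 Soluplus and vitamin E succinate, use the dihydrate at 10% dry-weight loading. Stir the drug in water for 48 hours, filter, dry at 0 °C and 2500 mTorr for 6 hours, and store at room temperature and 56% relative humidity. Place a 90° kneading element just after the drug port, beside a large-pitch conveying element, and run at 200 rpm. Milder mixing leaves small crystals.

The recommended layout melts polymer and plasticizer at 140 °C through two kneading elements, then adds the hydrate from a second feeder, at 6 g/min total on an 18 mm extruder. This works, but lacks a matched comparison with preblending. Set the drug port, downstream barrel and die to 60 °C, expecting roughly seven times the torque needed at 140 °C. Warmer settings may also work.

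For another hydrate, matrix or scale, compare downstream hydrate, downstream anhydrous drug and preblended hydrate at matched dry loading and extruder settings, within torque limits. Use polarized light microscopy, which catches crystals that diffraction misses. Measure degradation too, since preblended drug crosses the hot zones. If a control is crystal-free and undegraded, use that simpler option. If only downstream hydrate passes, adopt it, though this does not identify the cause. If all leave crystals, lower the loading or strengthen mixing and compare again.

The benefit is established for slurry-made carbamazepine dihydrate in this matrix at this scale. At 25% loading with milder mixing, crystals remain even at 140 °C. Residual water, dissolution and storage stability need measuring in your product.

Keep the preblend if it already becomes fully amorphous without degradation. If the cooled polymer is too stiff and cannot be plasticized, extrude hot, provided the drug tolerates it. When a preblended hydrate fails, feed it into molten polymer before ruling it out.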